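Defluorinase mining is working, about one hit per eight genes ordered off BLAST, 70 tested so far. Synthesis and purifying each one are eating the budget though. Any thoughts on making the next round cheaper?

The easiest saving is to stop purifying before you know an enzyme works. Grow 1 mL autoinduction cultures in deep-well plates, wash and lyse the cells, and incubate the lysate overnight at 30 °C with about 10 mM substrate at pH 8 to 8.5. Measure fluoride with an electrode and TISAB, or in plates with lanthanum alizarin complexone, avoiding phosphate and EDTA for the color assay. Include empty vector controls and fluoride standards made in lysate, then purify only the best few. Try this first on your existing hits and a few negatives. If the weakest hit disappears, use more cells or a small nickel bead cleanup.

Next, use your 70 results to order fewer genes, counting anything that failed to express as unknown. If these are haloacid dehalogenases, tree position and pocket similarity are unreliable guides, and residues elsewhere, notably the C-terminus, can matter. Add published positives and negatives, and rank candidates with a random forest trained on the one-hot encoded, full-length alignment. Nine or so hits is thin and the method is lightly validated, so hold out whole sequence clusters and compare it with nearest-homolog or profile HMM ranking, which is also where I'd start for other families. Drop truncated sequences and keep one per cluster at about 90% identity. I'd order around 24, with three quarters high scorers and the rest exploring. If nothing predicts well, rely on diversity and predicted solubility.

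For the DNA itself, switch to linear fragments if you are buying cloned genes. These enzymes usually fit on one fragment of under 1 kb, ready for Golden Gate or Gibson assembly. Screen two or three colonies each to cover synthesis errors, and sequence only the positives. Compare quotes with labor included, since cloned genes can still win on a small order. PCR is cheaper still if you already have the source DNA.

If what you really need is one better enzyme, consider saturating a few pocket positions in your best hit instead. Each site costs only primers and about one plate of the same lysate assay.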